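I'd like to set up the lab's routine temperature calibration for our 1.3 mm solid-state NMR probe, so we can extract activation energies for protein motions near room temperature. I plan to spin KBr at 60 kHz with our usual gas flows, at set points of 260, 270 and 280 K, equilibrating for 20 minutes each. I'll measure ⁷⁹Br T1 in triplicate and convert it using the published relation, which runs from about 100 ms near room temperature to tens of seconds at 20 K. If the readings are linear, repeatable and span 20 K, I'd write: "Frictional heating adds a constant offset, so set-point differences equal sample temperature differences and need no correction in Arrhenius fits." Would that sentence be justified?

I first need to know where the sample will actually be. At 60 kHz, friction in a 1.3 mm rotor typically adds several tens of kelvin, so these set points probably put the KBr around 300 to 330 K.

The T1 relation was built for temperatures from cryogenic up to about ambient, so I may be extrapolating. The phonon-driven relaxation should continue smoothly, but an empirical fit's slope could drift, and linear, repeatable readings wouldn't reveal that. I therefore need something other than T1 to tell me how far the sample really warmed. The controller won't do, since it senses the gas, and using it to validate the span assumes the constant offset that I want to demonstrate. The ⁷⁹Br shift is worth collecting, but it needs its own reference temperature, and a disagreement wouldn't tell me which KBr reading to believe.

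It might seem unlikely that a scale error would mimic the set points, and nothing in the physics tells me that it will. This is an empirical warning: at fast spinning near ambient, T1 can reproduce the nominal span while both the bromine shift and methanol show a much smaller one. Its origin is unknown, and other groups' findings vary, so I should test for it here.

I'll add a sealed methanol rotor at 60 kHz, with the same flows and three set points, and convert the separation of its two proton peaks to temperature. I'll adopt that scale if either KBr method supports its span within 1 to 2 K, reporting any difference in absolute values as well.

I wouldn't write the sentence. The offset may vary, and Arrhenius fits need corrected absolute temperatures even if it proves constant, because they depend on 1/T.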